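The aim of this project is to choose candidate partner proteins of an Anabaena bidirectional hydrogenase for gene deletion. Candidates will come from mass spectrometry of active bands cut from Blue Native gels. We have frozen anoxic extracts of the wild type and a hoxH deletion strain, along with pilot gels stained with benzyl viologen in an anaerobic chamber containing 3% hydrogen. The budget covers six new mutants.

Most people would start by excising the pilot bands. However, dilute hydrogen can leave a major complex unstained, so its partners would never reach our shortlist.

We will instead seal fresh gels in anoxic buffer with 1 mM benzyl viologen, flush with 100% hydrogen at a safely vented station, and maintain that gas until no new bands appear. Every band absent from the deletion strain will be excised. Because the supporting evidence covers only one enzyme, a duplicate under chamber gas, matched for load, dye and time, will show whether ours is affected.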